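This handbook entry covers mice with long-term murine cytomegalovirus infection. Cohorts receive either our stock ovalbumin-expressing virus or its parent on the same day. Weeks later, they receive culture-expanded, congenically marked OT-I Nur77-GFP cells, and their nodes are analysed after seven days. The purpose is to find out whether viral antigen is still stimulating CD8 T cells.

1. Base the call on division-dye dilution relative to parental-infected mice. Day-seven GFP in expanded cells can match between groups even when the fully divided fraction differs severalfold.
2. Stain with CellTrace Violet after expansion, immediately before transfer, so that growth in culture does not use up the dye.
3. Process each node type and the infected tissue separately. Never treat a remote node as negative, because it can hold just as many divided cells despite a low PCR signal.
4. Identify donors by their congenic marker, because the strongest responders lose their dye.
5. Score the percentage of donors as dim as host CD8 cells, which show what complete dye loss looks like.
6. Subtract the parental mean from the ovalbumin mean for each site to remove bystander division. Require a reproducibly positive difference, blocking by experiment.
7. Use GFP only if it distinguishes the two infections. Its failure is documented in one parasite model and needs checking here.
8. Add an earlier harvest before claiming where recognition happened, because divided cells travel.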